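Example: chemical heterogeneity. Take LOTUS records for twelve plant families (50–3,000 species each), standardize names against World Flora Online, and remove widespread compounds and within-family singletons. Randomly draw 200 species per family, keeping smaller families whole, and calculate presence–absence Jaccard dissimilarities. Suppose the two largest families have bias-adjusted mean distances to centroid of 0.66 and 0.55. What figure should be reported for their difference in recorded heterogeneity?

Mean distance to centroid measures how widely a family's species differ in their recorded compound sets, so the comparison is 0.66 minus 0.55.

One concern is whether 200 species can represent a family of up to 3,000. The Jaccard dissimilarity between two species depends only on their own compounds, and filtering precedes the draw, so subsampling leaves each pairwise value unchanged. Unlike compound richness, dispersion is an average and does not keep accumulating as species are added. Estimating the centroid from the sample biases it downward by only about 0.25% at this size, and that has already been adjusted for. If individual distances have a standard deviation of roughly 0.05 to 0.15, the standard error of the difference is roughly 0.005 to 0.015. The observed gap is about seven times even the larger figure, so another draw is very unlikely to erase it.

A second concern is that sparsely studied species share few recorded compounds, which pushes dispersion toward its ceiling of about 0.71. Uneven study could therefore matter considerably for a claim about the plants' full chemistry. The quantity requested, however, is recorded heterogeneity, measured under the same rules in both families, so this limits the interpretation without changing the figure.

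The difference to report is 0.11 in bias-adjusted mean Jaccard distance to centroid (0.66 versus 0.55, with 200 species per family), the first family being the more heterogeneous in its filtered LOTUS records.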